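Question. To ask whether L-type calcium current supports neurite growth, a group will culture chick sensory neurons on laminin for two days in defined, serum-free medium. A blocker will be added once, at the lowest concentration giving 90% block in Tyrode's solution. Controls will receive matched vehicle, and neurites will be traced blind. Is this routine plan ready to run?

Model answer. The dose is just sufficient in a simple salt solution, yet must work in a complex one. Anything there that sequesters or destroys a compound would leave its target partly active. These neurons might therefore retain calcium current and grow normally, making the current seem dispensable.

Culture medium can sharply weaken a channel blocker within minutes, even when serum-free. Evidence for this is limited and the mechanism unsettled, so this drug may escape, but the plan needs a calibration first.

The group should test the chosen dose and multiples up to several tens of times higher on voltage-clamped cells. Each should be prepared in fresh Tyrode's, in medium incubated for 15 minutes, and in medium kept with neurons for two days, with drug-free medium as the control. If the original dose retains its block, they can proceed. Otherwise, their series must reach one that does before normal growth can be interpreted.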